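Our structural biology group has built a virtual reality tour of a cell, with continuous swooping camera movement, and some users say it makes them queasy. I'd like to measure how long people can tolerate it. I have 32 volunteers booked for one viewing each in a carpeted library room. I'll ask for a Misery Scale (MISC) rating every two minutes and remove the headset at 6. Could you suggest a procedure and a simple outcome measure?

Settle first whether anyone vomiting in that room is acceptable. I assume it is not, so remove the headset as soon as someone reports 4 or above, before nausea starts. A limit of 5 collects more data with less caution. Neither has been shown to prevent vomiting.

Waiting for 6 is risky because sickness can leap from mild nausea to retching within seconds. Ask viewers to volunteer every change, since two-minute checks could miss the entire climb. Never let anyone continue because their scores have flattened.

With strong physical motion, stopping at 6 warrants planning for retching or vomiting in 6–25% of sessions. Multiplied by 32, that means two to eight people. The evidence is sparse and headsets may differ, but if you keep 6, warn everyone and prepare for eight.

For outcomes, report time to your threshold and, for steady rises, final MISC divided by viewing minutes. Pilot first, watching people after the headset comes off. Even n uneventful viewers leave a possible risk of about 3/n.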